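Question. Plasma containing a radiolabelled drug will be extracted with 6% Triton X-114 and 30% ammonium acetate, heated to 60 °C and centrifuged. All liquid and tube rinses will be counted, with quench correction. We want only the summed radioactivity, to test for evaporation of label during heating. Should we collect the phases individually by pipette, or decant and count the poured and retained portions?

Model answer. Decanting defines a fraction by what stays behind, and such fractions can contain more than intended. Error follows when the whole is assigned to one component, as when the weight lost by heated, polymer-coated nanotubes is all called polymer, although the tubes probably burn too.

At this salt concentration, the surfactant can sit between two aqueous layers. The lower one survives decanting, and would need withdrawing by microsyringe before anyone measured the extract's volume or diluted it for analysis.

Here, however, nothing is assigned to the surfactant phase. Label in a lower layer is counted exactly once, whichever vial it enters, so a cleaner separation cannot change the sum. Decant, count both portions and the rinses, and compare their total with the radioactivity added.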